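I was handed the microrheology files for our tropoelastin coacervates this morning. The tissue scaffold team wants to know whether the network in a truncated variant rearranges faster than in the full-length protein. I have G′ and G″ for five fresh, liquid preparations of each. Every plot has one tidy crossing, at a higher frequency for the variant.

Moduli like these often contain two relaxations, and the crossing depends on how viscosity is split between them. If the fast, presumably conformational, part exceeds about a quarter of the slow network part, the inverse crossing mostly reflects the fast time. So the variant might just have a larger fast contribution, and I could underestimate its network time tenfold.

I need the slow time itself. I'll fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] simultaneously, with two modes, common nonnegative parameters, τ₀ < τ₁ and ω in rad/s. I'll use log residuals and multiple starts, then check residuals and AIC to see whether τ₀ = 0 or a lone mode suffices.

The fitted viscosities should add up to low-frequency G″/ω. If 1/τ₁ falls below our range, I'll ask for slower sweeps.

The team will get τ₁ with intervals bootstrapped over preparations, plus τ₀ and η₀/η₁. I'll call the variant faster only if its τ₁ is shorter beyond that uncertainty.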